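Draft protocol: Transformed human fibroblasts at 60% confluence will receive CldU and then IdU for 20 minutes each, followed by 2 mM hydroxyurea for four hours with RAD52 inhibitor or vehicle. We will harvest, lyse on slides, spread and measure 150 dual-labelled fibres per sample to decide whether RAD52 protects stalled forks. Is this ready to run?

Comments: Your readout is a signal that either of two copies can supply. Such signals persist until both copies are gone, so partial destruction passes for preservation. Here the copies are the two labelled strands of a reversed fork's arm. RAD52 inhibition appears, on limited evidence, to let MRE11 remove just one, so you could call degraded forks protected.

S1 nuclease removes the survivor and makes the loss measurable. Add it before you run:

1. Prepare each treatment with and without 50 µM mirin, an MRE11 inhibitor, and include unstalled controls.
2. Permeabilise attached cells in buffer containing 0.5% Triton X-100 for 5–10 minutes, then wash.
3. Incubate with 20 U/mL S1 or buffer alone (pH 4.6, with zinc) for 30 minutes at 37°C.
4. Wash, scrape and spread. Against identically digested vehicle controls, look for IdU shortening that requires S1 and is rescued by mirin.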